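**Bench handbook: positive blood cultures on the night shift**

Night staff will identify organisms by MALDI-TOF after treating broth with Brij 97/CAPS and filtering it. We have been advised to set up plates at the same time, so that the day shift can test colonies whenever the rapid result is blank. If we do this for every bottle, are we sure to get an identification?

Colonies resolve most failures, though not all.

1. Subculture untreated broth immediately, including anaerobically. Lysis and filtration identifies most species but misses *Cutibacterium acnes* and, in seeded bottles, often *Neisseria meningitidis*. Colonies of both are identified.
2. Handle suspected meningococci in a biosafety cabinet, because aerosols are infectious.
3. Compare both routes once in a few seeded bottles containing blood, because labs' results differ. Expect colonies to work, and use them for species that fail directly.
4. Hand over blanks as unresolved. Read colonies after 18–48 hours, holding anaerobic plates longer for slow-growing *C. acnes*.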